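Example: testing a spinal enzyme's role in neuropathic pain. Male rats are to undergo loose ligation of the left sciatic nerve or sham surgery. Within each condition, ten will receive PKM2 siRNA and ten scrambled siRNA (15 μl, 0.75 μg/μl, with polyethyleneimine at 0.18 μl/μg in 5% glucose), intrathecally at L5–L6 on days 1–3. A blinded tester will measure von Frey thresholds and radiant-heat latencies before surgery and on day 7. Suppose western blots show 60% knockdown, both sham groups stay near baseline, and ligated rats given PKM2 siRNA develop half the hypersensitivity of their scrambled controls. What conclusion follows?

The result supports the conclusion that spinal PKM2 contributes to the development of mechanical and heat hypersensitivity after sciatic nerve injury in male rats.

The key comparison is between the two ligated groups. They had the same surgery, injections, carrier and RNA dose, and were tested blind, so the difference is attributable to the PKM2-targeting sequence. The western blots confirm that it lowered the intended protein.

One might wonder whether three spinal injections of siRNA and polyethyleneimine simply dulled sensation or weakened paw withdrawal, since either would look like pain relief. If so, sham rats given the same mixture would need stronger filaments and take longer to withdraw from heat than they did before surgery. Both sham groups stayed near baseline, including the one given PKM2 siRNA, so there is no sign of an impairment large enough to explain a halving of hypersensitivity. Any effect of the injections or carrier peculiar to injured animals would also be shared by the ligated scrambled controls.

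The remaining hypersensitivity is unsurprising, because about 40% of the protein is still present and nerve injury sensitises pain pathways through several mechanisms. Since treatment began on day 1, the finding concerns the development of the pain state. Reducing PKM2 early after injury halves the hypersensitivity seen at day 7 while leaving normal withdrawal responses intact.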